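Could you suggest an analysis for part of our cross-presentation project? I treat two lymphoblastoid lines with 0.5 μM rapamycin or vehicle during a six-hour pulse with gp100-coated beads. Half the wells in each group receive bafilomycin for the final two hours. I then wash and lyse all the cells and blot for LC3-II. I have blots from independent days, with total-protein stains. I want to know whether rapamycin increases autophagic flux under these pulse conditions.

Rapamycin complicates matters when treated cells go on to stimulate T cells and IFN-γ stands in for antigen processing. The cytokine can then fall through general suppression, even after washing, and a matched peptide arm is needed. Your cells are lysed at the end of the pulse, and you measure their own LC3-II. No T-cell response is involved, so the standard flux analysis is appropriate.

1. Confirm that the bands lie within the linear detection range, and normalise LC3-II to total protein.
2. For each day and treatment, subtract the value without bafilomycin from the value with it. This estimates how much LC3-II would have been degraded over those two hours. A single band would not distinguish faster formation from slower clearance.
3. Subtract vehicle flux from rapamycin flux within each day, using samples on the same blot.
4. Report the mean paired difference and its 95% confidence interval for each line.

An interval lying above zero supports increased flux during the bead pulse, and you can report it that way.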